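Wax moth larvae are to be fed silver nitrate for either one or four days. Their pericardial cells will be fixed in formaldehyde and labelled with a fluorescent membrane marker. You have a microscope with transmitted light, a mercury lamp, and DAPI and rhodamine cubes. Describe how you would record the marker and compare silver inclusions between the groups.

Model answer: The comparison infers accumulation from appearance. Where a product's colour is altered by light, equal amounts can look different, and substantial amounts can be overlooked. Faint inclusions here could conceal the gain between days one and four, falsely suggesting that accumulation has stopped.

In fixed Drosophila garland cells, yellowish silver inclusions become permanently brown with about 10 seconds of mercury light through the DAPI filter, probably through conversion to metal. Moth cells require their own test.

I would compare spare cells before UV and after totals of 5, 10, 20 and 40 seconds, including silver-free controls, which should lack brown granules. If the inclusions darken, I would select the shortest time that finishes the change. For every field, I would focus in brightfield and record the marker first with equal exposures, since UV can bleach it. I would then deliver the identical UV dose and take the brightfield photograph.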